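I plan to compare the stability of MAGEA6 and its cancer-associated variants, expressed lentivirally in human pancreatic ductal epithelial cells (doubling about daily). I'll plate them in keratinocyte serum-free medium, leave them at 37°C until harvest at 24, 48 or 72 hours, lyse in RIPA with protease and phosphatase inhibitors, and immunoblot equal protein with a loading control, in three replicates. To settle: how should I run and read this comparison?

I first ask what a band measures: soluble MAGEA6 per unit of total protein, reflecting both synthesis and removal. Equally stable variants could give different bands simply through different lentiviral expression, or through loss into the RIPA pellet.

What would I see if none were intrinsically unstable? I could still see fading bands. By 72 hours the cells have multiplied roughly eightfold in unchanged, serum-free medium. Nutrient and growth-factor depletion can reduce translation and increase degradation, while a long-lived loading control stays steady. MAGEA6 is also tied to AMPK and autophagy regulation, so I cannot assume it is indifferent to starvation. A twofold fall seems plausible and would rival a variant effect, especially if the lines grow at different rates.

I would therefore replace the medium daily, keep cultures subconfluent and harvest at matched density and time after feeding, with an unfed arm to test depletion. I would read those blots as abundance, checking transgene mRNA and the pellet. For stability itself, I would run a cycloheximide chase in freshly fed cells over roughly 0 to 8 hours, with and without MG132, normalizing each variant to its own starting level. A decline confined to unfed cultures would indicate a response to culture conditions.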